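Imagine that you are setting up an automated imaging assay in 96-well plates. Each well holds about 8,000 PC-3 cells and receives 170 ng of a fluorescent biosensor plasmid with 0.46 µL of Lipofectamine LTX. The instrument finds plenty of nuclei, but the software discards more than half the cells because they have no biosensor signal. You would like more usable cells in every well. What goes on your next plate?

Cut the DNA about tenfold and leave the lipid exactly where it is. Bracket that guess with triplicates at 170, 85, 42, 17 and 8 ng, all with 0.46 µL of reagent. Add no filler plasmid, because the cell sees that as foreign DNA too, and it might erase your gain.

I know the instinct is to add more. That assumes the dark cells never got any, whereas PC-3 is good at taking up plasmid. It is also good at detecting it, and the resulting antiviral response probably shuts expression down. Ease off, and you may get something like half again as many usable cells, or better.

Image after one day and after two. Count live cells, calculate the positive fraction, and check that the sensor is bright enough to read. Then adopt the smallest dose on the plateau.

Do run the whole series, because this advice rests on a narrow base, and the changed lipid ratio may explain part of the benefit. To see whether your cells are reacting, assay secreted interferon lambda against lipid-only wells.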